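Seeing Theileria-infected white blood cells thrive under a drug, a hurried screener would call it useless. Yet it may have cut parasite numbers sharply, with the remainder possibly enough to drive host growth. Counting parasites exposes the mistake.

Blank antibody staining for the copper transporter ATP7A invites a similar verdict, that the protein has been degraded. It may merely be too dispersed to see, and a blot can find it. In both cases, the signal depends on an additional condition.

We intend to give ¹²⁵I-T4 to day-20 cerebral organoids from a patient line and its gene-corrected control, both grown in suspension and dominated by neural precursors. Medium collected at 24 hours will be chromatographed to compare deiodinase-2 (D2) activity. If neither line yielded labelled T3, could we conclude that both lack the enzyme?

Here too something must follow the activity before we see it, so a negative is ambiguous. Like host arrest or concentrated staining, release of T3 can fail by itself. Such organoids give negative medium despite active D2, possibly because precursors retain T3. We could not call the enzyme absent, and might miss a difference between lines. Compare sonicates instead, starting as follows:

1. Sonicate exactly age-matched pools on ice.
2. Mix 50–100 µg protein with 20 mM dithiothreitol, tracer and 1–2 nM T4.
3. Include 10 nM unlabelled T3 to shield the product from deiodinase-3.
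4. Incubate at 37°C for 1–3 hours, with tissue-free blanks.
5. Extract whole reactions with cold methanol, chromatograph, and compare T3 formed per milligram per hour.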